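How much can be cut away before a test stops being fair? A peptide displayed to T cells sits in its MHC class II holder through a nine-residue core. Yet leaving only two residues ahead of that core can weaken stimulation, possibly because more distant ones steady the binding.

In yeast two-hybrid tests of protein binding, removing a membrane-anchoring tail can abolish a real interaction, perhaps because that region provides contacts or orients the partners. Each cut keeps the supposed business end and loses a contributor.

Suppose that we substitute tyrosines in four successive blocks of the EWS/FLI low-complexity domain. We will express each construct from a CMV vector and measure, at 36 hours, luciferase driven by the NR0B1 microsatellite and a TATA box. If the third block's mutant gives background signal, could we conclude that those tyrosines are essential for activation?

Our microsatellite is the retained core, and the promoter around it is the discarded flank or tail. Expect any resulting error to make tyrosines seem more essential than they are.

An EWS mutant can be almost inert on the repeat alone and as strong as wild type on the native promoter, possibly with help from adjacent factors. Its endogenous activity is nevertheless partial, so restoring flanks won't settle everything. The evidence comes from one mutant.

1. Clone about 1.6 kb of native NR0B1 promoter, with the same repeat allele, into a promoterless firefly vector.
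2. Test every mutant on both reporters, beside wild type, empty vector and an EWS-domain deletion.
3. Check many endogenous targets after EWS/FLI depletion and mutant rescue.
4. Never record a mutant as inactive from the isolated repeat alone.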